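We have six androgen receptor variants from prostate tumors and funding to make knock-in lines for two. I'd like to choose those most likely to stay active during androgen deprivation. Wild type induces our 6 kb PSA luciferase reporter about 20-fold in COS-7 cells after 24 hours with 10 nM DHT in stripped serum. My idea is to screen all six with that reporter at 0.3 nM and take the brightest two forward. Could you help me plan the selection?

Rank the variants at low androgen with a reporter carrying two hormone response elements and a TATA box, then confirm them on PSA. Although DHT binds tightly, PSA in COS-7 can be almost silent even at 1 nM, where the simpler reporter responds well. At 0.3 nM, you could end up choosing knock-ins from basal differences and noise.

1. Pilot both reporters with wild type, using vehicle and 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM. Evidence from different labs is mixed, so check the pattern with your own serum and receptor amount. Compare vehicle signals too, since high background shrinks fold induction.

2. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is DHT concentration. Let n vary. A slope of one cannot describe a baseline-subtracted signal that grows more than tenfold over a tenfold dose step.

3. Examine the controls for any flat result. If PSA responds at 10 nM and the tandem reporter responds at low doses in parallel, the promoter is the likely explanation.

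4. Test every variant on the tandem reporter in vehicle, at the low doses that proved responsive, and at 10 nM. Use at least three independent transfections.

5. Normalize to receptor protein and express everything relative to vehicle-treated wild type. Dividing each variant by its own vehicle would hide hormone-independent activity, which matters for your question.

6. Calculate 100 × (variant / wild type − 1) in vehicle and at each responsive dose. Shortlist on reproducible basal and low-dose gains, since a difference can reverse at higher doses.

7. Retest the shortlist on PSA at both low doses and doses spanning its rise. A gain on a synthetic promoter occasionally becomes a loss on a natural one, so favor two variants whose advantage holds.

Once the lines exist, titrate DHT again, because endogenous genes need not share either reporter's threshold.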